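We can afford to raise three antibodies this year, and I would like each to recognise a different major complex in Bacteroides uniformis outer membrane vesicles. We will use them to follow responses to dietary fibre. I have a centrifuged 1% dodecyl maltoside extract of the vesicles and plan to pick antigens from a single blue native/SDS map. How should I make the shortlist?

First make sure the map can reveal the major complexes. Centrifuged vesicle extracts sometimes streak so badly that abundant assemblies go unnoticed, with leftover lipid the suspected culprit.

Take 100 µl, add 900 µl of ice-cold native buffer containing 0.5% dodecyl maltoside, and spin it back to 100 µl in a 100 kDa concentrator. Only then add dye. As this remedy is not widely validated, also map the same quantity of untreated protein.

From the sharper map, identify one strong spot in each of three distinct vertical groups as your candidate antigens.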